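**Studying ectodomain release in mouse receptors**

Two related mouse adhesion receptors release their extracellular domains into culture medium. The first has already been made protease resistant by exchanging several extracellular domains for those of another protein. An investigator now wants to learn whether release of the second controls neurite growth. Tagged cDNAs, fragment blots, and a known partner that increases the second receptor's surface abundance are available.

The resistance was established in a paralog, whose cleavage site and binding surfaces may differ. Fly Robo receptors illustrate the danger. The Frazzled FNIII exchange protects Robo1, yet in culture it leaves Robo3 cleavable and unable to detectably bind RPTP69d, its surface-promoting partner. This precedent is narrow, so the mouse receptor needs direct testing.

Tag both ends, examine lysate and medium, and locate the cut by comparing deglycosylated fragments with truncation standards. Probe protease identity with inhibitors and knockdown. Then introduce several small local changes, leaving native domains intact where possible.

At comparable expression, use the cytoplasmic tag to calculate:

Cleaved fraction = fragment / (fragment + full-length).

An acceptable mutant lowers both this fraction and soluble ectodomain. Equally important, it still co-immunoprecipitates its partner and any ligand, and its surface-to-total ratio rises normally when the partner is added. Otherwise, poor neurite growth might reflect inadequate surface receptor. Advance only mutants satisfying every criterion, and verify their resistance in neurons.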